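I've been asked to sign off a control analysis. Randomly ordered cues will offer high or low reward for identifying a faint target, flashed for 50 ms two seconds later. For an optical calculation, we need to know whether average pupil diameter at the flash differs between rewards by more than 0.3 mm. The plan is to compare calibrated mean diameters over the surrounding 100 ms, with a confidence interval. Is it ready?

This takes the level of a slowly responding signal just as its input is likely to be rising, and a level can understate a recent change. Before a predictable target, similar pupil sizes can conceal different amounts of preparation, probably because effort comes late and dilation later still. For a question about effort, I'd want the slope.

That concealment may well happen here. But could it change our answer? The optics depend on the aperture that the light actually passes through. Any widening still to come cannot affect a flash that is already over, so diameter at that moment is exactly what we need.

I'll approve the plan unchanged: compare the means, and see whether the interval lies within 0.3 mm either side of zero.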